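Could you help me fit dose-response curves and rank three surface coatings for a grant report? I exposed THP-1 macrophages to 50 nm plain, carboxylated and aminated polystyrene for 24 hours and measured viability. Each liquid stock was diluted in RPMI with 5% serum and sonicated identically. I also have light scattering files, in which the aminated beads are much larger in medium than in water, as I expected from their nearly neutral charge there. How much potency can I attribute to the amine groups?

Hold the ranking until you know whether your preparation made those aggregates. Sonication that works for plain and carboxylated polystyrene can clump aminated beads in serum-containing medium, whereas vortexing can leave them largely single despite their low charge. Clumping alters delivered dose and uptake, and curve fitting cannot separate that from chemistry.

1. Dilute each stock afresh and divide it between a vortex-only tube and a sonicated tube. Run light scattering at once, including medium alone. This effect has not been established broadly, so verify it with your beads.
2. Where only sonication produces larger peaks, abandon it. Where both tubes are poor, look into stock quality, concentration and medium.
3. Select the gentlest preparation for each coating that reliably gives a main peak near the bead size and polydispersity around 0.2 or below. Verify mostly single beads by electron microscopy.
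4. If the preparation changes, repeat the viability assay with freshly mixed suspensions and fit those curves.
5. Size parallel suspensions at 24 hours. Aminated beads may still aggregate gradually, so report that drift beside the ranking.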